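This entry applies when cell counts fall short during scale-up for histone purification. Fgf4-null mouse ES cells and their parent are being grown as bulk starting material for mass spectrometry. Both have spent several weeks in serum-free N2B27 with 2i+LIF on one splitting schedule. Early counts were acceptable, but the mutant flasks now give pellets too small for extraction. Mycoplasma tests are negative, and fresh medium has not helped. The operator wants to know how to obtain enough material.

The telling detail is that Fgf4-null cells have spent weeks without serum. They can slow severely in long-term serum-free 2i+LIF, even with MEK already inhibited, so replacing the clone may not help. Restart an early vial on fibronectin in 2i+LIF plus 10% fetal bovine serum. Size the expansion from its own counts, since growth may still lag. Treat the parental control likewise, and remove serum at least one day before harvest because its signals can obscure the cells' own. The evidence comes from one laboratory, so check by counting sister cultures with and without serum.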